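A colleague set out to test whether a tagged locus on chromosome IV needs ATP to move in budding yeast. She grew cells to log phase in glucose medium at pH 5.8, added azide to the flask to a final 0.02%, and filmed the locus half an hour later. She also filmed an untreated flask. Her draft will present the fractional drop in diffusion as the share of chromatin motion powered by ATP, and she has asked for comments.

Calling that drop the ATP-powered share would assign to ATP an effect that depends heavily on how the azide arrived. Had she washed the cells without sugar and then given the same dose in glucose, she could expect around half as much slowing, even with ATP down at starvation levels. Direct addition acidifies the cytosol more strongly, which may account for the excess.

She should repeat her treatment alongside a washed arm: five sugar-free washes with spins of one to two minutes, followed by 30 minutes in 2% glucose with 0.02% azide. Untreated, starved and washed-then-refed controls should share the same medium pH. Each arm needs ATP, cytosolic pH and volume measurements, and its own reported slowing.

She should next reproduce the measured acidity with sorbate, and any shrinkage with NaCl. If either slows the locus comparably, her result does not require ATP loss. The expected gap for chromatin rests on just one locus, so she should trust its direction more than its size and name the delivery procedure in her conclusion.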